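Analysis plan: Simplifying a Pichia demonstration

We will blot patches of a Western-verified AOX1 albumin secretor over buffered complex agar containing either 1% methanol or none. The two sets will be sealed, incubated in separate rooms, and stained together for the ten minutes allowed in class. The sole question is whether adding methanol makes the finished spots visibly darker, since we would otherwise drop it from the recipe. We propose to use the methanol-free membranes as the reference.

The methanol-free membranes are the correct reference, and the comparison will proceed as proposed.

Such membranes mislead when they are assumed to contain no product. A strong secretor, such as an albumin-producing MutS strain, can stain as darkly without added methanol as with 1%, so deciding whether a stain represents product calls for an empty-vector strain. Here the endpoint is simply the visible effect of adding methanol, and the recipe without it is the very alternative under consideration. Equal staining would answer the question, whatever produced it.

Replicate plates will be paired by master plate, with one member assigned to each recipe. After the cells are washed off and the membranes developed, each pair will be photographed under the same lighting. A scorer who does not know the recipes will record which membrane is darker, or that they look alike. The conclusion will be stated in terms of spot appearance at ten minutes.

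We will retain methanol if it consistently gives darker spots, and otherwise remove it from the demonstration.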